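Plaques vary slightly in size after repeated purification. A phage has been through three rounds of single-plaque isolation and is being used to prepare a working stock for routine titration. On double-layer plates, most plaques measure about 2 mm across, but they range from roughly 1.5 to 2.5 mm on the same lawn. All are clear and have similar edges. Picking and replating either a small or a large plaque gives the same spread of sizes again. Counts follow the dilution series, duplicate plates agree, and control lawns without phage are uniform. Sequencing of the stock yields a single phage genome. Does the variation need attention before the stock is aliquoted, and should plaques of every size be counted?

The variation needs no attention, so go ahead and aliquot the stock, and count plaques of every size.

A spread of 1.5 to 2.5 mm is normal for a pure phage. Particles meet their first host cell at different times, so some plaques get a head start, and small differences in overlay depth and lawn density add to the range. The replating test settles it: small and large plaques each give the same spread again, so the difference isn't inherited. The uniform appearance and single genome agree, and further purification would gain nothing.

For routine titration:

- Count each distinct plaque as one PFU, using plates with roughly 30 to 300 plaques, or the lower part of that range if they start to merge.
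- Divide the mean count by the volume plated in millilitres and by the dilution. For example, 100 plaques from 0.1 ml of a 10^-7 dilution gives 10^10 PFU/ml.
- Keep the overlay volume, agar concentration, host inoculum and incubation time consistent so that runs stay comparable.

Store the filtered working aliquots at 4 °C in the dark, which suits most phages, and set aside a master stock to grow future batches from so that passages stay low. A photograph of a typical plate beside a ruler makes a handy reference for the stock record.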